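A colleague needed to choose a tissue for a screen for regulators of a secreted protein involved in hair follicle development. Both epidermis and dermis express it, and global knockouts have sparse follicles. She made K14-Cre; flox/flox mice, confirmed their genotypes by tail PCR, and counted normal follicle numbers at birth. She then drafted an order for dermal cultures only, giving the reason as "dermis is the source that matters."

Review: Hold the order, because epidermis has not been excluded. Undeleted cells could be supplying the protein, and a standard early driver can miss defects that a later one uncovers. Experience differs between labs, so check this allele. Measure floxed exon loss in epidermis sorted while follicles form, and repeat with an independent epidermal driver and Cre-only controls. Until loss proves nearly complete, record only that no follicle defect was detected in this genotype at birth and that deletion may be incomplete. Keep both tissues as candidates for the screen.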